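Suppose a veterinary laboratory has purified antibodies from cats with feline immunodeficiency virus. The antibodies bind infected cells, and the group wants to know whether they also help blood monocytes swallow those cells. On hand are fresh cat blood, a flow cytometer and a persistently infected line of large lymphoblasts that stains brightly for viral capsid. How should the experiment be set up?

Begin by making infected primary feline CD4+ T cells your targets. A monocyte has to wrap around its meal, and a lymphoblast bigger than itself may be impossible to enclose. However brightly that line stains, it could leave good antibodies at background at every dose.

Coat 30,000 targets with antibody for 30 minutes at 37°C, then add 90,000 dye-labeled monocytes for three hours. Wash, stain a surface T-cell marker, fix, permeabilize and stain capsid. Set the capsid gate on wells without antibody. Take the percentage of capsid-positive monocytes with test antibody and subtract the percentage with matched irrelevant antibody. Positive monocytes should lack the surface marker, which would reveal a target stuck outside.

Remember that this advice comes from human HIV work, where results differ between laboratories and size is only the likely explanation. For cats, you must pilot the dose and timing yourselves. Run the line beside the primary cells, and believe its negatives only if it detects an antibody that works on those cells.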